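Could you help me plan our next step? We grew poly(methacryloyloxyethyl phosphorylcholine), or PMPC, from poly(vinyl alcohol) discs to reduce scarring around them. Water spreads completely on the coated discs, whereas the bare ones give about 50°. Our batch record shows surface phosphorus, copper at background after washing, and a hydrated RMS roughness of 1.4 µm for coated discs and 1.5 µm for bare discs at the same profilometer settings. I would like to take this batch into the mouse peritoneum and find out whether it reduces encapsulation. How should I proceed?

Go ahead with this batch. Complete wetting is a concern when it comes from a brush that has grown micrometres thick and roughened the gel, because such a surface can provoke much more fibrosis than bare material. Your coated discs are as smooth as your bare ones, measured wet and with matching settings, so that roughening has not occurred. Together with the phosphorus signal, the wetting can be read in the usual way, as evidence of a hydrophilic coating.

1. Take coated discs and bare controls from the same casting, matched in diameter, thickness, and edge finish. Discard any that are chipped.
2. Prepare both groups with the same gel-compatible sterilization procedure, test for endotoxin, and keep them hydrated in sterile saline.
3. Decide what reduction in encapsulation would matter, calculate group sizes from it, and obtain animal approval. Treat each mouse as one experimental unit.
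4. Randomize mice of the same strain and age to the two groups, balancing sex and surgery day. Use the same placement procedure throughout.
5. Retrieve the discs at a time fixed in advance. About six weeks is reasonable for an established capsule. Photograph each disc in place, and record adhesions or fractures.
6. Fix the discs with their attached tissue, section them at predetermined positions, and stain with hematoxylin and eosin and with Masson's trichrome.
7. Have someone blind to the groups score the fraction encapsulated, capsule thickness, and collagen per area. Report the differences from bare controls with confidence intervals.

The tissue measurements will answer your question, since neither wetting nor protein adsorption reliably predicts fibrosis. Your conclusion will apply to the strain, site, and duration you test. Nothing in the batch record calls for shortening the chains or remaking the discs first.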